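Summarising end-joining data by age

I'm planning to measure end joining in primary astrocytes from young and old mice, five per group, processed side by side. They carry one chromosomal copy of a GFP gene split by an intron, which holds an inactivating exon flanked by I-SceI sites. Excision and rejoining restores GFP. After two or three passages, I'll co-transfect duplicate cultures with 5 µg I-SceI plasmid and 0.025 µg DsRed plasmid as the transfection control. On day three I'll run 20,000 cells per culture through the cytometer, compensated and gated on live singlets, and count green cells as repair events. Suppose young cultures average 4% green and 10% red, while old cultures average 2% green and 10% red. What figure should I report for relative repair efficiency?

Let's put the counts on the board. From 20,000 gated cells, we get about 800 green and 2,000 red in a young culture, and 400 green and 2,000 red in an old one. Green divided by red is 0.40 and 0.20, and both rest on plenty of events.

Could some green cells have appeared without repair? The intact reporter has an extra exon spliced into GFP, so it should make essentially no working protein, and occasional skipping is unlikely to make a cell bright. Suppose, generously, that background is 0.1% in both groups. We then have 1.9 divided by 3.9, or 0.49 instead of 0.50. Equal background actually hides some of the difference. To create the whole gap, we would need an extra two percentage points in young cells alone, which is implausible for this construct. A culture without I-SceI would set the gate and confirm the floor.

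Next we ask whether anything saturates. For plasmids of ordinary size and roughly a million cells, we supply around a million I-SceI copies per cell against a few thousand DsRed copies, with only a small share reaching nuclei. That 200-fold mass difference means some cells will be cut without looking red, so 0.40 is an index and cannot be read as 40% of breaks repaired. However, red at 10% is far from its ceiling and identical between groups, which supports comparable delivery. Green at 2–4% is unlikely to be exhausting the available reporters, and three days allows for enzyme expression, joining and GFP maturation, each taking hours to about a day.

We should report old astrocytes at 0.50 of the young value, or 50% relative end-joining efficiency, alongside the GFP/DsRed ratios of 0.20 and 0.40. We get the uncertainty by averaging the duplicates within each mouse and comparing the five mice per group.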